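A marker is only known to be specific among the things it was checked against. I have just read two illustrations. A pink centre usually shows that a legume root nodule houses symbiotic bacteria. Chickpeas given cytokinin, however, can grow uninfected swellings coloured by an unidentified pink pigment, which inflate the infection count.

Similarly, the Legiolert water test reads brown or cloudy wells as Legionella pneumophila. Other bacteria can give that signal, so an outlet colonised by one seems to resist every treatment. Each time, something unexamined answers to the target's description.

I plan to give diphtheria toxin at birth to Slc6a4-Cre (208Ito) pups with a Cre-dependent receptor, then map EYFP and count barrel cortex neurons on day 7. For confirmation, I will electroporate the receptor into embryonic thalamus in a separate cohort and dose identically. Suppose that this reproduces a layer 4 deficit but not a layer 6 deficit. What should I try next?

My driver's selectivity would rest on one age, leaving room for other targets when the toxin arrives. Layer 6 could be my uninfected swelling or stray bacterium, swelling the apparent effect of thalamic loss. I might then dismiss the electroporation as too weak. And whereas a suspect well can be retested, dead neurons get cleared, so I must look earlier.

A negative reporter on day 7 cannot clear layer 6, even though recombination is irreversible. This line labels it weakly at birth, and toxin removes around half its Tbr1-positive neurons, probably directly. I will map EYFP at the dosing age and follow death daily, since it surges on days 5–6 and then subsides. I will also ablate layer 6 alone by cortical electroporation, which should leave layer 4 intact if that deficit is thalamic.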